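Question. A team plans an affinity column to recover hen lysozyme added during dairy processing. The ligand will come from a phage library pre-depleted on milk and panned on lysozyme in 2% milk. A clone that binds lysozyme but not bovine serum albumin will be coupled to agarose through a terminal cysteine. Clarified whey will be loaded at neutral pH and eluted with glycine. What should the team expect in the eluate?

Model answer. The ligand's selectivity rests on negative selection against a crude material, one component of which resembles the target. Exposure to such a material does not prove that clones recognising each component have been removed. The relative may be concealed by its neighbours, or may change conformation when purified and immobilised, although neither explanation is established. Any survivor that sees a shared epitope is then amplified along with the selective clones.

Milk contains α-lactalbumin, which is only about 37% identical to lysozyme but folds the same way. Serum albumin is unrelated, so rejecting it says nothing about this resemblance. The eluate should contain lysozyme, but it may also contain α-lactalbumin, which is abundant enough in whey to compete for the column and lower the yield. Purity cannot be predicted from the selection scheme, and the evidence is too thin to give odds.

A binder selected in milk can have the same affinity for α-lactalbumin as for lysozyme, making that homologue the priority control. The team should watch for high phage ELISA signal in milk-only wells after each round. Before coupling any clone, they should titrate both purified proteins in a twofold series spanning roughly 0.08 to 10 µM, keeping orientation and fitting identical. They should then rank clones by Kd(α-lactalbumin)/Kd(lysozyme) and reject those near one.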